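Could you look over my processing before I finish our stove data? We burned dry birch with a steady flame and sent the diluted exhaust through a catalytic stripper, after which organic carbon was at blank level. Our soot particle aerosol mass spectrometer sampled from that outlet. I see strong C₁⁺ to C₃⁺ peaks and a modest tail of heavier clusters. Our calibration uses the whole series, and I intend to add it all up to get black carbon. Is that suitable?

Go ahead with the whole series and your matching calibration. Heavy clusters become misleading when organic-rich smoke from smoldering fuel reaches the laser, which seems to turn some of the organics into refractory carbon. That calls for counting just C₁⁺–C₄⁺. You are sampling stripped flame soot with organic carbon at blank level, so the raw material for charring is missing and the tail can be read as part of the soot. Divide the summed nitrate-equivalent signal by both your relative ionization efficiency and a collection efficiency appropriate for bare particles, as you normally would.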